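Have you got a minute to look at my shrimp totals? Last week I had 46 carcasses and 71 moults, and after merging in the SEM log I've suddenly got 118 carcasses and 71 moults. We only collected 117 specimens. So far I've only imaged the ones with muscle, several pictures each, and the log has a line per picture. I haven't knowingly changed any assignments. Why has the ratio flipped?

The merge has almost certainly given you one row per picture, so each imaged carcass is being counted several times. The moults stayed at 71 because you haven't imaged any. Your original 46 plus 71 matches the 117 collected, whereas the new total of 189 contains 72 extra rows.

To confirm, count distinct specimen numbers in each category, which should give you 46 and 71 again. In Excel, make a pivot table with "Add this data to the Data Model" ticked, then choose Distinct Count. If you still get more than 117, look for log identifiers with picture suffixes, stray spaces or missing leading zeros, and compare them with last week's list.

For a lasting fix, keep one table with a row per specimen and another with a row per image, and take your totals only from the first. When you need SEM results alongside the assignments, summarise the log to one line per specimen, then left join it to the specimen table and check that you still have 117 rows. Don't delete the repeats from the log, as they are real image records.

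Rerun any averages or tests made from the merged file too, since specimens with more pictures will have carried extra weight.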